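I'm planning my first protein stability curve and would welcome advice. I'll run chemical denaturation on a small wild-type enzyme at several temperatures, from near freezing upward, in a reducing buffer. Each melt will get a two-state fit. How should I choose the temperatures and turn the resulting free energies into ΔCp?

Choose at least five warmer temperatures, plus replicates at 5°C and 10°C, all with that exact enzyme and buffer. Fit Gibbs-Helmholtz to the warmer set and see whether its prediction interval covers the cold values.

Fitting everything unchecked is risky. In wild-type E. coli RNase H1, apparent ΔG flattens below 15°C and depresses fitted ΔCp. Reductant doesn't prevent this, and cysteine-free variants don't reveal it. Your enzyme needs its own test.

If the cold values track a well-defined curve, include them. If they consistently miss, fit above them and report ΔCp both ways.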